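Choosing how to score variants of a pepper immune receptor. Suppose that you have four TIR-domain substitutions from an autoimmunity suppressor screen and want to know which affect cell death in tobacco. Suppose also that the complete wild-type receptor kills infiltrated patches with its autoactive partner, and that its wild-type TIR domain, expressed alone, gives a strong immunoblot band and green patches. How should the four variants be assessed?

Use the ordinary full-length coexpression assay.

Extra testing matters when an isolated TIR domain triggers death that a substitution can remove. Arabidopsis RPS4 is the known example. Residues 1–250 kill tobacco tissue, and the suppressor-derived changes A38V and L101F abolish that response even though they leave full-length RPS4 able to kill with RRS1. RPS4 TIR candidates therefore need both formats before any is dismissed.

Your wild-type domain accumulates and leaves the tissue alive. Whatever the reason, it offers no death for a substitution to abolish. A green patch from a mutant fragment would look just like the control and would reveal no defect, so there is no need to build those four fragments.

Coexpress each complete mutant with the autoactive partner, and put the wild-type pair on the same leaf. Take immunoblot samples at two days and score death at three. Report variants that accumulate normally without killing as defective in this assay, and report the others as retaining death in tobacco. Take the defective variants into genetic confirmation first.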